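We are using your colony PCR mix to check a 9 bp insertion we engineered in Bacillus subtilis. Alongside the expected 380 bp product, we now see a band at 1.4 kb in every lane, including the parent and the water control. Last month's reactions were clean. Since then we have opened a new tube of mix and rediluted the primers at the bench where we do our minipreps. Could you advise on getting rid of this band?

The likeliest cause is plasmid contamination of your rediluted primers or the water used to dilute them. A band in the water control points to template entering during setup, and a miniprep bench is a likely source. Check whether any plasmid handled there would give 1.4 kb with your primers.

Make fresh dilutions from the stocks in a clean area, using unopened nuclease-free water, filter tips and pipettes that haven't handled plasmids or PCR products. Then run these reactions without template:

- Test the current mix with fresh primers and fresh water. A clean result clears the mix and primer stocks.
- Substitute the suspect primer dilutions and the old water, one at a time. Whichever brings the band back is contaminated.
- Test an unopened tube of mix with fresh primers and water. If only this is clean, discard the current tube.

If every reaction still gives the band, reorder the primers and use fresh plasticware. Sequencing the band should identify its source. Should it persist with new primers and unopened mix, send us the lot number and gel image so we can investigate.

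Clean the bench, racks and pipette exteriors with fresh 10% bleach, leave it for ten minutes, then wipe with water. Ethanol won't destroy DNA. Keep PCR setup separate from minipreps, and store reagents in small aliquots.

Once the controls are clean, repeat the affected screens. A 9 bp difference is hard to resolve at 380 bp on ordinary agarose, so confirm candidates by Sanger sequencing or with an insertion-specific primer.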